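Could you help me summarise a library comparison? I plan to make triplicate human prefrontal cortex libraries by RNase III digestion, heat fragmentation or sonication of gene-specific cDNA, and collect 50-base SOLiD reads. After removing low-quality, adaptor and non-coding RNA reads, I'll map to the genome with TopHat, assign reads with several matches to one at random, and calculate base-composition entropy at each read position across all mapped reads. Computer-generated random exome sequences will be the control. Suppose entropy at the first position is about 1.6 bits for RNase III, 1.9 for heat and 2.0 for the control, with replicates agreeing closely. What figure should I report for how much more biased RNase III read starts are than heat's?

I'll start with the scale. Four equally frequent bases give 2 bits, which the control reaches, so bias is the shortfall from that value. RNase III falls short by 0.4 bits and heat by 0.1. Dividing 1.6 by 1.9 would compare the remaining diversity, which isn't quite what you want.

I wonder first whether counting all mapped reads could create the gap, since abundant transcripts weigh heavily in real libraries but not in a random exome control. Reaching 1.6 bits takes a substantial skew, such as one base at roughly 60% with the others equal. An abundant transcript cut randomly still offers hundreds or thousands of starts, non-coding reads have been removed, and the heat libraries sample the same tissue. Abundance alone is therefore unlikely to explain it. Random placement of multiple matches matters even less, because the alternative locations have essentially the same sequence.

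Then I consider whether ligation and end preparation contribute. They could account for much of heat's small shortfall, but its 1.9 bits suggests that the shared steps introduce little skew by themselves. You are also asking about read starts in the finished libraries, which properly include those steps.

Finally, I ask how firm a ratio would be. The shortfalls differ about fourfold, but the denominator is small: moving heat between 1.85 and 1.95 moves that ratio from roughly three to eight. That calls for using unrounded values, and it barely affects the conclusion drawn from the difference.

I would report that first-position entropy is about 0.3 bits lower with RNase III than with heat, with deficits of 0.4 and 0.1 bits relative to the control. You can describe that as roughly four times the entropy deficit at the first base, provided you name the measure and give both values.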